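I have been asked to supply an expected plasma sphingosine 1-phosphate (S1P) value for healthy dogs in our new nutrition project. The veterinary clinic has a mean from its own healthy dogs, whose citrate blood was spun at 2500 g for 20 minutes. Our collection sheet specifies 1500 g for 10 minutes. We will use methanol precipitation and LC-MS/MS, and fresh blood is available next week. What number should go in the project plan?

My first instinct is to raise the clinic's mean, since platelets store S1P and our spin is gentler. But that large excess belongs to platelet-rich plasma. In human citrate plasma, S1P can bottom out at 1000–2000 g for 10 minutes, then rise slightly at 2000 g or more for 20 minutes, possibly through release from compressed erythrocytes. Results across labs are mixed, so I must test this in our dogs.

1. I will spin immediately and count residual platelets under both protocols. This matters most, because removal differs between labs for unknown reasons. If many remain in ours, I will add a spin of the separated plasma at 15,000 g for 10 minutes before freezing. With the red cells gone, that step cannot squeeze them.
2. Only if counts confirm removal in both will I expect our value to be somewhat lower. I can then pencil in 0.9 times the clinic's mean, labeled as a guess.
3. I will split each dog's fresh blood between the protocols and calculate d = ln(ours/clinic's). The factor is exp(mean(d)), with a 95% interval of exp(mean(d) ± t × SD(d)/√n), for n dogs and t on n − 1 degrees of freedom. That factor times the clinic's mean replaces my guess.
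4. I will confirm that both datasets treat the nominal 10% citrate dilution alike.
5. I will use co-eluting deuterated S1P as the internal standard, since C17-S1P can suffer different ion suppression. Calibrators go in fatty-acid-free albumin, because standards in pure methanol can read low.
6. If possible, I will check the Spearman correlation with apolipoprotein M. Roughly 0.6 is expected in healthy people, though dogs may differ. High S1P with weak correlation would suggest platelets or clotting, but good correlation cannot exclude a hard-spin rise.

The final value will not apply to serum, because clotting releases much more S1P.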